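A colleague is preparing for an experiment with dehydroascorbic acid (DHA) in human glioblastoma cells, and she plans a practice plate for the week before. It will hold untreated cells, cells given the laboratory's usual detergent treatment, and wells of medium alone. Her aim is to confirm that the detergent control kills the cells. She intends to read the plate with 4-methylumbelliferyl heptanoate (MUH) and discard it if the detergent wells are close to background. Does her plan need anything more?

The plan is sound as it stands. The mention of DHA deserves a moment's thought, because MUH overlooks that compound's moderate effect on glioblastoma cells. After a day at 4 mM, the fluorescence is close to normal even when sulforhodamine B (SRB) staining of those wells is down by as much as about half. Plates used to judge DHA therefore need SRB after MUH.

Her practice plate, however, contains no DHA, and no partial effect is being judged. It asks only whether detergent produces a near-total kill, which MUH detects well. Adding a protein stain would not change her decision about the detergent.

She can proceed in the routine way.

1. Seed the cells as she will for the main experiment, with replicate wells for both conditions, and let them attach.
2. Apply the detergent at the laboratory's usual concentration and for its usual time, leaving the comparison wells untreated.
3. Wash the plate with phosphate-buffered saline.
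4. Make up MUH at 100 µg/mL in medium with serum and phenol red left out, and add it to all wells, including those without cells.
5. Allow one hour at 37 °C, then take the fluorescence reading at 460 nm.
6. Subtract the cell-free background, and express the detergent signal as a percentage of the untreated signal.

Bright untreated wells alongside detergent wells near background will answer her question. If substantial signal remains after detergent, she should check how it was prepared and applied, and repeat the plate.

A successful practice run confirms the kill control without validating a flat DHA curve, so SRB still belongs in the following week's experiment. For this plate, she should read MUH, record the result and throw the plate away as planned.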